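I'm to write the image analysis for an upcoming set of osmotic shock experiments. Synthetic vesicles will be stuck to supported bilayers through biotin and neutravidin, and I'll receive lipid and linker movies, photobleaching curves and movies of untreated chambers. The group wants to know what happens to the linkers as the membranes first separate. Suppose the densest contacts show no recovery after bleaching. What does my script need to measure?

My first thought is to treat those linkers as fixed, let their bonds break in place and expect an evenly bright patch. That would be asking a resting measurement to predict behaviour under load. Blisters push these linkers aside even in contacts that look immobile, so the script has to expect holes at every density.

Finding holes won't finish the job, since missing linkers would also leave darkness. The deciding quantity is the total signal in whatever remains attached. An average won't do, because the attached area is changing.

I'll locate the blisters in the lipid channel and redraw the adhered mask for every frame. Within that mask I'll sum the linker intensity after removing background. I'll divide by the fractional signal left in the untreated chamber at the matching frame, and then by the value before the shock. I'll also record the linker intensity inside the blisters.

Supported patches can lose signal later on, so I'll classify them on the frames in which blisters first open. Bright blisters or a sinking ratio get flagged for possible breakage or anchor pull-out. Empty blisters with a ratio near one get scored as displacement.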